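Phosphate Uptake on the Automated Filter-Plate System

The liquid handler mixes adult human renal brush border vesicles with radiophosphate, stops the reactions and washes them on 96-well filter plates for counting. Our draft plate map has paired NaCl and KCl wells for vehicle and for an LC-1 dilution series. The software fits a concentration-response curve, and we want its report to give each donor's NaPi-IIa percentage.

An LC-1 curve's maximum inhibition reflects all three SLC34 transporters, so even a perfect fit overstates human NaPi-IIa by about 20–40 percentage points.

1. Add a parallel BAY-767 series, because it inhibits NaPi-IIa selectively.
2. Subtract paired KCl wells to remove sodium-independent counts.
3. Record vehicle uptake as V, uptake at the BAY-767 plateau as S, and uptake at the LC-1 plateau as P. Flag missing plateaus, since block may be incomplete.
4. Report the components separately to avoid miscrediting them: NaPi-IIa is 100 × (V − S)/V, NaPi-IIb/c is 100 × (S − P)/V, and non-SLC34 is 100 × P/V.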